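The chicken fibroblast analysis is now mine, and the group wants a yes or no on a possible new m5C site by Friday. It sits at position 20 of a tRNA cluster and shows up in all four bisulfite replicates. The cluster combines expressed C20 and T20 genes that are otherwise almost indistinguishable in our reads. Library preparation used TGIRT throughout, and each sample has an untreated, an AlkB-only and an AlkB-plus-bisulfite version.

My first question is which molecules supply those Cs. It is tempting to treat U20 transcripts as mere dilution, but a modified U20, probably acp3U, persists through AlkB and often comes out as C with TGIRT. That error would repeat in all four replicates.

I expect retention of about f·m + (1−f)·e, with f the fraction of C20 transcripts, m their resistance to conversion, and e the chance that U20 reads as C. Simply dividing by f assumes that e is negligible.

I cannot get f from position 20, since miscalls would pose as C20 transcripts. I will try any differences elsewhere in the AlkB-only reads. If those fail, I will inspect clusters encoding only U20 for C calls that survive AlkB without bisulfite. That would support the explanation, although their rate may differ from this cluster's.

A yes requires retention in independently identified C20 reads, or a clear excess over the uridine contribution. Failing that, I will exclude the site as likely uridine misincorporation, noting that acp3U is inferred and unconfirmed.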